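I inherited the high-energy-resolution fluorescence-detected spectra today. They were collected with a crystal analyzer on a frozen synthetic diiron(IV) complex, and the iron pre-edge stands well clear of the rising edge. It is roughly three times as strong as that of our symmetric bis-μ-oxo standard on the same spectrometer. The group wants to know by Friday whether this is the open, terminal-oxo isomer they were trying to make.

The analyzer sharpens the peak, but the intensity still comes from 3d–4p mixing. If both bridges pull close to one iron, an intact core can gain about fourfold in calculated area and look as intense as an open one. Better resolution does not make the area diagnostic.

What I need most is an Fe–Fe distance and a test of whether the irons are alike, so I will request EXAFS and Mössbauer. Meanwhile, I will optimize symmetric closed, lopsided closed, and open isomers with different terminal protonation and hydrogen bonding. Rough distance guides are 2.8–3.0 Å for closed and at least 3.2 Å for open. These figures rest on limited protein calculations, so I must redo them for our ligand.

For each isomer, I will simulate Mössbauer doublets from its two computed shifts and the measured splitting. A single narrow doublet would count against the lopsided core, although a pair would not prove it. Pre-edge shape, energy, and area must also fit, calibrated with standards in this detection mode.

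Friday's report will say that at least one iron is far from centrosymmetric and that the isomer remains unassigned.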